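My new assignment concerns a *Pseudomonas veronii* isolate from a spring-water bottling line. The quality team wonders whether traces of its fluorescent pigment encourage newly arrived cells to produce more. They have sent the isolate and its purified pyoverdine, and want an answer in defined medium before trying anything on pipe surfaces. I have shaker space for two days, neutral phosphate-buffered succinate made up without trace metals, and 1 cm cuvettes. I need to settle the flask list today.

Above all, I need untreated cells that grow without making pigment, and that depends on the iron salt. With 2 µM ferric chloride they would probably be iron-starved and producing already. Extra pyoverdine would feed them iron, and I could mistake an inducer for a suppressor. Fresh ferrous sulfate at 2 µM can maintain repression for two days, even with shaking and no chelator.

So my acid-washed flasks get medium, then pyoverdine at 0, 1, 6 or 10 µM, and then iron, which lets the pigment catch it before it precipitates. I'll make 1 mM ferrous sulfate on the spot, filter it at 0.2 µm and add 100 µL per 50 mL. A second set gets ferric chloride. After light inoculation and two days at room temperature, I'll divide supernatant A₄₀₀ by 0.019 and take away the dose to get net µM.

I can't assume a baseline from one *P. putida* strain carries over, so I'll include an iron-only titration to find the lowest repressing level. If 1 µM suffices, a response to my smallest dose is unlikely to be mere sequestration.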